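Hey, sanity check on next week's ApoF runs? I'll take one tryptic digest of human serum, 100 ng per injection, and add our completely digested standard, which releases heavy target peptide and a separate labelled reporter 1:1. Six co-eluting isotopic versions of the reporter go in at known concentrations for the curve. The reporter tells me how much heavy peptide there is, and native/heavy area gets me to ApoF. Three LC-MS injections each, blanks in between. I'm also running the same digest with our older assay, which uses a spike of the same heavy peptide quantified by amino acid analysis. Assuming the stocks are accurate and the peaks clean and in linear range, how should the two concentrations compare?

The step everything rests on is the 1:1 release of reporter and heavy peptide, because you're measuring one to count the other. Unequal cleavage would break that link, but your standard is completely digested, so it holds. The two peptides don't need to ionise equally, either. The reporter is read against its own co-eluting isotopic versions, and the native peptide against its own heavy copy, so response and matrix suppression cancel within each comparison.

That leaves you with two ways of establishing how much heavy peptide went in, the reporter curve and amino acid analysis, followed by the same native/heavy calculation. Any ApoF peptide that wasn't released from the serum is missing equally from both, since you're using one digest.

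With accurate stocks and clean, linear peaks, the two concentrations should agree within analytical scatter. As a rough guide, I'd expect the triplicate means to fall within 10–15% of each other, quite possibly closer, with no reason for either assay to read consistently higher.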